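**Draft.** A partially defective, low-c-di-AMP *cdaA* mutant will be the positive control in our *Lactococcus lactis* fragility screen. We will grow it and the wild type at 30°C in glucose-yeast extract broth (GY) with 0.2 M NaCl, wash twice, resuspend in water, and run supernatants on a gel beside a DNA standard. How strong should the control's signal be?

**Comments.** Failed staining is an obvious concern, but the standard would expose it.

Less obvious is the assumption that a condition stops mattering once it is removed. Cells often stay changed. Unpurified stem-cell-derived heart cells left about three weeks before replating tend to connect poorly even after recovery, though why is unknown.

Here the lingering condition is salt, which reduces subsequent lysis despite washing, probably through turgor. Expect weakened bands, which could make a working screen appear broken.

The mutant needs unsalted GY as its final medium. Glucose-M17 and heart infusion can also mask its defect.

1. Use glucose-M17 only for stocks and starters.
2. Make GY from 13.3 g yeast extract, 13.3 g glucose and 10 mL of 0.1 M K2HPO4 per litre.
3. Inoculate all strains at 1:100 and harvest near OD600 0.5.
4. Retain the salted mutant culture as a rescue control.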